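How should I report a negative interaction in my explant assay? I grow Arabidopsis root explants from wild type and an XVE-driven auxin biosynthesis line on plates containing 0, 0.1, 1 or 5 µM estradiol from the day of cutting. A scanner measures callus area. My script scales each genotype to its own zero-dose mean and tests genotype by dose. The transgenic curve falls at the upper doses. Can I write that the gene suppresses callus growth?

Your script sets both zero-dose means to one, which erases anything the transgene does without estradiol. XVE lines can leak, and small amounts of an auxin enzyme can be enough to promote callus. Your curve could be falling from an elevated starting point back toward wild type. An interaction test on unscaled data would also miss a gain shared across doses.

Return to the raw areas. Fit genotype, dose and their interaction, with independent experiment as a block, then extract transgenic minus wild type at each concentration, including zero. Apply Holm's correction. Claim suppression only where the line actually falls below equally treated wild type.

If it is ahead at zero, measure the transcript in wild-type, uninduced and induced explants, and plot area against expression. The leak may already supply the best dose. Check another insertion line too.

In your next three repeats, also start some explants of both genotypes on estradiol or vehicle just before divisions begin. That can beat immediate induction in protoplasts, but the evidence is slim, and you will need to establish the timing for roots.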